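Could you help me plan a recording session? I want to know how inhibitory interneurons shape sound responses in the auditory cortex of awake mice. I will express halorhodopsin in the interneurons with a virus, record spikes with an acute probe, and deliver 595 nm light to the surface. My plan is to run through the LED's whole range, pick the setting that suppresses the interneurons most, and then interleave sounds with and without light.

Drop the opening sweep. In this preparation, strong halorhodopsin silencing can abolish sound responses and leave activity lastingly bursty. Interleaving would hide the lasting change, because both trial types would share it.

The evidence is one lab's unquantified observation, and results differ between labs, so build in your own check. Judge suppression by firing, since brightness does not equal silencing strength.

1. Record spontaneous activity and reference sound responses before any light.
2. In each mouse, give brief pulses in silence, starting dim, and stop at the first clear rise in firing. At the surface, 1–3 mW/mm² can suffice.
3. Accept rises of 25–100%, a working range that does not guarantee safety.
4. Interleave trials, lighting from 500 ms before sound onset until 300 ms after offset. Subtract the firing rate in the 200 ms before each sound.
5. After calibration and at the end, compare light-off firing, burstiness and sound responses with your first recording.

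If they match, keep the session. If they shift persistently, exclude the later data and first try less light in an unexposed mouse.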